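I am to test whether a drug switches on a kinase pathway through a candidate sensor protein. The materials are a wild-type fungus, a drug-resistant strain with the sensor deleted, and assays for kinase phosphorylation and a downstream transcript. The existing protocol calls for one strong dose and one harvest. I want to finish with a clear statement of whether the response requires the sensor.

What would I conclude if the mutant responded? I'd be tempted to say that the sensor hardly matters, but one strong dose can't support that. In 18-hour *Aspergillus fumigatus* mycelium treated for 15 minutes, resistant ΔnikA partly induces SakA target genes at 10 µg/mL fludioxonil. At 0.1 and 1 µg/mL it doesn't, while wild type does. Nobody can promise me the same with an unrelated drug and sensor, so I need to look in my own strains.

First, and most important, I'll put both strains through vehicle, the protocol dose, a tenth of it and a hundredth of it, measuring the transcript throughout. Diluting only for wild type would tell me nothing about where the mutant stops responding. I'll take several harvests too, since a slow mutant could look silent at one early time.

Second, if those doses turn out to be badly placed, I'll find the concentration that inhibits wild-type growth by 90% and try about 1, 10 and 100 times that. I regard this as a reasonable opening bid and no more, especially if I take the value from plates and apply it to liquid.

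Third, I'll collect phosphorylation and transcript data together for the full comparison. I'll set each strain against its own vehicle and against untreated wild type. A deletion can raise resting phosphorylation without raising transcripts, and a small increase might disappear against that background. I'll count mutant silence only where wild type clearly responds.

Fourth, I'll measure growth on its own, because surviving a drug and signaling in response to it can come apart.

I can fix my decision now. If the mutant never responds and wild type does, the protocol dose stays. If the two match down to doses where both go quiet, the response doesn't need the sensor. If the mutant responds only to the strongest dose, I'll record that result and judge dependence at lower doses that still activate wild type.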